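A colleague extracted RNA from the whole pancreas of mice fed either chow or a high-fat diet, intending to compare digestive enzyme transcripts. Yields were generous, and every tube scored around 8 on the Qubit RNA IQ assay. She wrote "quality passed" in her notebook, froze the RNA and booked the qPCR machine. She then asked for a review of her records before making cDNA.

The entry should read "integrity unconfirmed". Pancreas is loaded with RNase, and IQ can look respectable for RNA that is badly fragmented and amplifies late or not at all. The evidence is thin and concerns neonatal pig islets, where RNA from culture days 0 and 1 is presumed degraded, with an RNA integrity number (RIN) near 2 to 3. She therefore needs to check her own tissue.

Before making cDNA, she should run every sample on a Bioanalyzer or TapeStation. A RIN of at least 7 is good, 5 to 7 calls for caution, and anything below 5 should be excluded or recollected. The diet groups must also have similar values, because transcripts decay unequally and normalization may leave a false diet effect.

If she wants to use IQ alone in future, she should first collect IQ, RIN and reference-gene Ct at equal input on pancreas samples ranging from intact to severely degraded. Only the damaged samples can reveal whether IQ falls when it should.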